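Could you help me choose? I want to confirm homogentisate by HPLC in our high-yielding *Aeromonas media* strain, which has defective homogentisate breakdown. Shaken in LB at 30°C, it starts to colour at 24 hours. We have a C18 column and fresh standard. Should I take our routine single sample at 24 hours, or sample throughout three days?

You are proposing one look at a compound that is being used up, which can mislead whenever the look comes after the compound has gone. Homogentisate does disappear from these cultures, probably by oxidation, and a sample taken well into darkening can falsely suggest that none was made.

That error needs a delay after colour appears, however, and your routine harvest has none. First browning is when this precursor is most abundant.

Take the single sample. Spin at 16,000 × g for ten minutes, add 100 µL of glacial acetic acid per mL of supernatant, spin again and store at −20°C. Then run it as usual, monitoring at 290 nm.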